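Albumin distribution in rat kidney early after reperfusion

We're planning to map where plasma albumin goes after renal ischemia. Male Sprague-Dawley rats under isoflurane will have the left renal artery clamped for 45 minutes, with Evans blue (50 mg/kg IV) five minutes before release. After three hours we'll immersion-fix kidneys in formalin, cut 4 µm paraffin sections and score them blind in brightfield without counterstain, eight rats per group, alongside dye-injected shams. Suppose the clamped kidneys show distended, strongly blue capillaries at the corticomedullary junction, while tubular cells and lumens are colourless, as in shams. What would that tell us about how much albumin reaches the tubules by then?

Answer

It depends on how much albumin a tubule must contain before it looks blue, so try the arithmetic. Your dose in roughly 40 mL/kg of plasma gives at most about 1.3 mM Evans blue. With an extinction coefficient near 80,000 per molar per centimetre, a 4 µm layer of that plasma has an absorbance of only about 0.04. Even undiluted plasma would be pale, and strongly blue capillaries would suggest concentrated, trapped material. Tubular fluid at a tenth of the plasma concentration would absorb about 1% of the light and look colourless, although that would be an enormous albumin leak.

Processing widens the gap. Immersion fixation reaches the corticomedullary junction slowly, and dilute luminal protein and its dye can be lost through formalin and alcohols, whereas packed vascular contents are more likely to stay. Albumin that has already passed into urine leaves nothing to score. The shams don't rescue this, because normal proximal tubules take up some filtered albumin, and yours would show none. Two groups below the visible threshold can differ many times over, however blind the scoring.

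Could the dye simply have failed to arrive? It circulates before release, and blue capillaries show that it entered the kidney, although poor subsequent filtration could really limit tubular delivery. Unbound dye is possible at this high dose, but that would chiefly complicate a positive tubular signal. Neither point makes a blank tubule informative.

I would read that result as labelled plasma retained in congested vessels, with the amount reaching the tubules undetermined. It argues only against dense, retained, dye-rich deposits such as casts. I'm quite sure of that limit, and the risk of missing a substantial leak is high. Before committing all the rats, make albumin immunostaining on adjacent sections your tubular readout, and confirm that it detects the normal proximal uptake in a sham.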